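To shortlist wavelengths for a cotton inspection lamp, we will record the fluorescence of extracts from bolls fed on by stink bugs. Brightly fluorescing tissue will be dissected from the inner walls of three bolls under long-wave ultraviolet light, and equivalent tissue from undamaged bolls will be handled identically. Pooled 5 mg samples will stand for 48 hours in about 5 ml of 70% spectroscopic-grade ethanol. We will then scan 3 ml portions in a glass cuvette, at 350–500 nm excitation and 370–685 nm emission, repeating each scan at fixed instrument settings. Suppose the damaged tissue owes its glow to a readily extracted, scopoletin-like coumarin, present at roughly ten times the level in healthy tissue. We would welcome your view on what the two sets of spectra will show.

Scopoletin-like coumarins dissolve readily in aqueous ethanol, absorb near-ultraviolet light and fluoresce strongly in the blue. Solvent background would matter only if it rivalled that emission. Spectroscopic-grade ethanol barely fluoresces, and its weak Raman band is common to both extracts, so it should neither mask nor mimic a tenfold difference.

Both sets should therefore show a broad blue band peaking at roughly 420–460 nm, much stronger in the damaged extract. The ratio could approach tenfold, reduced somewhat by shared tissue fluorescence. Excitation should work best at roughly 350–390 nm and fall away at longer wavelengths. A lamp near 365 nm, with viewing around 430–470 nm, belongs on the shortlist.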